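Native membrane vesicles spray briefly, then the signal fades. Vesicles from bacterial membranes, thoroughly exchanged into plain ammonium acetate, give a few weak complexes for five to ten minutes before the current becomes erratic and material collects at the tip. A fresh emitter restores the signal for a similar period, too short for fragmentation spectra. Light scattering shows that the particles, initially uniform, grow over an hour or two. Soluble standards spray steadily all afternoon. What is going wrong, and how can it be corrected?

The vesicles are most likely aggregating or fusing and then blocking the emitter. Particle growth points to the sample, and steady standards largely clear the instrument.

1. Protein-crowded vesicles aggregate readily in plain ammonium acetate. Make fresh ones in 500 mM ammonium acetate with 5% (v/v) glycerol. Though normally removed, glycerol stabilises membranes and supercharges mildly, helping release complexes in the source. These lipid-poor membranes probably need nothing stronger. Treat 5% as a starting point, comparing signal lifetime and resolved complexes with and without it at identical settings.

2. The suspension may be too concentrated or contain aggregates that seed further growth. Dilute it to about 0.3 mg/mL protein, sonicate briefly on ice, spin at about 10,000 g for five minutes, and spray the supernatant immediately. Keep the stock cold and prepare small portions as needed.

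3. High ionic strength screens the vesicles' repulsion, and pH can drift, so if glycerol is not enough, compare fresh 50, 150 and 500 mM ammonium acetate at pH 7 to 7.5. Thorough exchange also strips stabilising magnesium, so try 0.1 to 0.5 mM magnesium acetate in one aliquot. Higher levels promote fusion and adducts.

4. The emitter may be too narrow. Try an opening of 4 to 5 micrometres, the lowest stable voltage and slight backing pressure.

To distinguish these, follow the dilutions and buffers by light scattering for two hours, then spray the most stable. If the size holds but the tip still blocks, widen the opening.

If growth persists, remove peripheral proteins and nucleic acids with a salt wash and nuclease before exchange, accepting some loss of weakly bound subunits. Meanwhile, fragmentation spectra can be summed across several emitters at identical settings.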